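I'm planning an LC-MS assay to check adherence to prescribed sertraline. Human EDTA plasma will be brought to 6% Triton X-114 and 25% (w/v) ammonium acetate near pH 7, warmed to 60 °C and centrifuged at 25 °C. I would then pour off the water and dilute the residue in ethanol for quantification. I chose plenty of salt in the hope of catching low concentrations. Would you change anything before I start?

Yes, lower the salt. At 25%, the surfactant can settle between two aqueous layers, and pouring leaves the bottom one diluting your extract. At 10%, you get two layers with the surfactant underneath. Average antidepressant recovery is only about a tenth higher at 20%, whereas raising the pH to about 10 at the lower salt level adds roughly a third.

If extra salt proves essential, count the layers first and try removing any bottom water by microsyringe, keeping that step if it improves on decanting alone. Otherwise, use 10% ammonium acetate at pH 10 and decant.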